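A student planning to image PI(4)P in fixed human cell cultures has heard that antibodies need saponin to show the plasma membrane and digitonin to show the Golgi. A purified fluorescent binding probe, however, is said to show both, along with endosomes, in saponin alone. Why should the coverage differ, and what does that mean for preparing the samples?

Use the recombinant probe with its complete recipe, including prewarmed paraformaldehyde and glutaraldehyde, staining on ice in 0.5% saponin, and post-fixation. With SNAP-tagged P4C in HeLa cells, this reveals all three pools. The reason for the wider coverage is unsettled, because the antibody and probe patterns come from separate experiments with related recipes. The probe itself may be responsible, but so may differences in the cells, fixation or staining. Exchanging only the reagent could therefore leave out something that matters. Keep the procedure intact and image the three pools in one sample.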